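A treatment meant to loosen one thing often removes others, which then look naturally scarce. I have been reading about macrophages lifted from dishes with the enzyme mixture Accutase. Warm, prolonged treatment dims their surface marker CD11b, probably by cutting it. The cytometer counts only what outlasts the harvest, as any measurement after a digestion must.

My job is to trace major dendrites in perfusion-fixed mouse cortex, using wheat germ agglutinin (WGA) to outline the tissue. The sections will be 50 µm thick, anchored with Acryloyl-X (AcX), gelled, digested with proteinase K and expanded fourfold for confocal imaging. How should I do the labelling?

My label must also outlast an enzyme. Proteinase K corresponds to Accutase and WGA to CD11b, so outlines could fade and dendrites seem to end. But gentler digestion may not suffice, because the weakness is probably attachment: AcX links amines to the gel, and WGA has few lysines.

WGA can therefore wash out however brightly it stains, and antibody retention is no guide. I'll start with biotinylated WGA at 10 µg/mL overnight, wash, and give acrylamide-modified streptavidin at 15 µg/mL overnight, so that it copolymerizes and holds the pattern. After washing, AcX, gelation, digestion and protease removal, I'll add 1 µM biotin-coupled fluorophore overnight. Labs disagree about the loss, so I'll pilot these amounts beside fluorescent WGA and a section without WGA.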